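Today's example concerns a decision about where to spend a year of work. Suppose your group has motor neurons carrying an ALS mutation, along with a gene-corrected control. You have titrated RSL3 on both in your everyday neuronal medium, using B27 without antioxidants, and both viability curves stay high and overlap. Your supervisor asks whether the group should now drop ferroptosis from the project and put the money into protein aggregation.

Before you answer, ask whether that assay could have revealed a difference. Everyday neuronal recipes often carry about 0.1 mM β-mercaptoethanol, added separately from the B27. It can keep neurons alive under RSL3, even though the drug hits GPX4 directly and does not depend on starving them of cysteine. If both genotypes are protected, a vulnerable mutant can look exactly like its control.

So check the recipe. If the thiol is there, split each line into wells with and without it. Remove it properly, by changing all the medium and leaving it out of your dilutions, and make sure vehicle-treated cells remain well. Titrate RSL3 in twofold steps from 2 µM to under 1 nM, wait 24 hours, and normalize within each line and medium. Check that 1 µM ferrostatin-1 prevents the death.

Why keep both conditions? Experience with this effect varies from lab to lab, and you need to see its size in your hands. Then compare mutant and corrected EC50 values without the thiol, across several differentiations. That is the comparison to bring to your supervisor.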